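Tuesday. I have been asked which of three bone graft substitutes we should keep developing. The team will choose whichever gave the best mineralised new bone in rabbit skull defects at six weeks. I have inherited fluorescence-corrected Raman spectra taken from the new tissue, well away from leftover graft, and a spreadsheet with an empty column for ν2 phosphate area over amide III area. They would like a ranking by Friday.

The ranking depends on that numerator, and young bone is rich in matrix. Matrix produces a shoulder around 393 cm⁻¹, so simply integrating ν2 would flatter the poorest graft most and could blur the differences. I can't pin the baseline anywhere in 380–410 cm⁻¹ either, because I would be subtracting mineral.

I need to fit the shoulder separately. I'll draw any residual baseline between 370–378 and 495–505 cm⁻¹, then describe the pooled mean over 375–500 cm⁻¹ with five non-negative Gaussians. One is organic and stays within 388–397 cm⁻¹. Four are phosphate, seeded at 420, 430, 450 and 460 cm⁻¹ and kept too narrow to swallow it. With those shapes nearly fixed, I'll fit each spectrum. Only the four phosphate areas go into my numerator, each as 1.0645 × height × full width at half maximum.

Before ranking anything, I want flat residuals across the shoulder and an organic area that rises with amide III. This isn't calibrated to true mineral content, so I'll ask for an independent measurement if the decision is close.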